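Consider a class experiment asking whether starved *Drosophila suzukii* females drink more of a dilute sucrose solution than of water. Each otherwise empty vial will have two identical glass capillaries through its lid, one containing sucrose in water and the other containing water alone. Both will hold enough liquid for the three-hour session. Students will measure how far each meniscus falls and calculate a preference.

A control deserves a second look whenever it brings something of its own into the arena. Plain agar does so in laboratory leaf assays, where starved females of this species visit it far more than water. A bait's apparent appeal can then depend on the blank, and both blanks need testing.

These vials contain no agar. The two liquids are presented in matching tubes, remain available throughout, and differ only in sucrose. Water is therefore the proper control, and the standard analysis applies.

Alternate the side of the sucrose tube between vials, and prepare several vials without flies to measure evaporation. Convert each fall in level to a volume, then subtract the mean loss of the same liquid from the fly-free vials. With S as corrected sucrose intake and W as corrected water intake, the preference index is (S − W)/(S + W). Treat each vial as one replicate.

Run the experiment with water as its only blank, and conclude that the flies prefer sucrose if the confidence interval for the mean index lies above zero.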